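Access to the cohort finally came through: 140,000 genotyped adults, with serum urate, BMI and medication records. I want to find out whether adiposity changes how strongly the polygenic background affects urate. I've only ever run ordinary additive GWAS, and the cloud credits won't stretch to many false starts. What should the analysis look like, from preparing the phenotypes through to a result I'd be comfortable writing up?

I'd test one polygenic score by BMI interaction, which takes minutes once scored. Use published urate weights derived without your cohort, and analyse unrelated participants within ancestry groups.

Exclude people on urate-lowering drugs, log-transform urate, and standardise BMI and the score. Check that the score predicts urate, then fit score, BMI, their product, BMI squared, age, sex, diuretics, batch and ten PCs. Add covariate-by-score and covariate-by-BMI terms to limit confounding, and use robust standard errors.

Prespecify reruns using raw urate (interactions depend on scale), each sex separately, treated people restored, and the score without SLC2A9 and ABCG2, which could dominate it.

Report the interaction with its confidence interval and plot score slopes by BMI quintile. If it's null, GENIE can test for interactions that don't follow the additive weights.

If you later train a score on interaction weights, its product with measured BMI can also reflect urate modifying BMI's genetics. Multiply by a BMI polygenic score instead (at some cost in power), keep measured BMI's main effect, and test both directions.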